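Does a strong signal imply plenty of protein? Cells that lose nine tenths of the receptor US28 keep about half of its signalling, probably because a little receptor nearly saturates the machinery downstream. Any output that fills up so early can persist when its source is too scarce to see.

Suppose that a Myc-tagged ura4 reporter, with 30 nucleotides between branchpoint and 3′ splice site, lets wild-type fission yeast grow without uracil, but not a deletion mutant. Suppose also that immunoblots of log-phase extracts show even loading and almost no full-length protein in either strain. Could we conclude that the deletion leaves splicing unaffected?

Here too, a functional output is being compared with a band, and the output needs far less protein.

- Receptor abundance corresponds to Ura4 abundance.
- Persistent signalling corresponds to wild-type growth.
- Receptor too scarce to see corresponds to the empty wild-type lane.

Both strains can lie below detection while only one makes enough to grow, so that conclusion could discard a real defect.

Plates and blots resolve different ranges of splicing efficiency. Keep the 30-nucleotide reporter for growth, and blot spacings of 12, 16 and 21 alongside it, with 12 as the detection control. Compare the strains where wild type gives a clear band and the mutant a weaker one. That may be near 21, even though both strains grow there.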